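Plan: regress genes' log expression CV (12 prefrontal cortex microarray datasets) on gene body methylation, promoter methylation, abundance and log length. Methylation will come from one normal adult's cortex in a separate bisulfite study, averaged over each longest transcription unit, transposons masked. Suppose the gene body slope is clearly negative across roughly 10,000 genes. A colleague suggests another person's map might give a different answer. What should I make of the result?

Your colleague's concern depends on how much a gene's methylation differs between people compared with how much it differs between genes. In adult cortex, methylation averaged over a whole transcription unit is stable. Individual sites vary with genotype and age, but averaging many CpGs smooths most of that away. To erase or reverse a clear slope across 10,000 genes, another donor's map would have to reorder them extensively, in a way related to expression variability. That is unlikely, and random donor differences would tend to weaken your slope slightly.

The tissue also waits between death and freezing. DNA methylation survives that interval well, whereas RNA responds to terminal hypoxia and then degrades unevenly. Your CV therefore includes handling and laboratory differences alongside biological variation. This could contribute to the slope if vulnerable transcripts are systematically less methylated, although adjusting for abundance and length removes some of that. It mainly limits what you can call the outcome.

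I would accept the result as showing that genes with more methylated bodies vary less across these cortex datasets, after your adjustments. Another normal adult's map should give the same sign and a similar size. State that methylation came from one donor, and avoid claiming causation or reduced cell-to-cell noise.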